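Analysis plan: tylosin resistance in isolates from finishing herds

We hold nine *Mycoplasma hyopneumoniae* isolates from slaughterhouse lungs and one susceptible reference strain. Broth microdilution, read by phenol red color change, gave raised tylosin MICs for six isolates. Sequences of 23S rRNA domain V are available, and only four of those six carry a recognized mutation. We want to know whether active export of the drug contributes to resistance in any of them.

We will compare MICs with and without the efflux inhibitor reserpine, starting at 5 µg/mL. The customary 20 µg/mL, although used in other mycoplasmas, itself inhibits this species. Slowed cultures make acid late, so their wells can be scored as inhibited by tylosin and falsely suggest efflux. We will not assume that 10 µg/mL is harmless.

1. We will incubate about 10⁶ CFU/mL of each isolate with 0, 5, 10 and 20 µg/mL reserpine, with equal DMSO and no antibiotic.
2. When the control turns, at about 48 hours, we will select the highest concentration that turns with it. Any delay is a failure. If 5 µg/mL fails, we will go lower.
3. For the reference and representative resistant isolates, we will count colonies on drug-free agar every 24 hours for 96 hours. Curves with and without the selected dose must overlap.
4. We will run paired tylosin series on separate days. For 5 µg/mL, a 1 mg/mL DMSO stock will be diluted 1:100 in medium and used at 100 µL per 200 µL well, giving 0.5% DMSO. Every isolate will have reserpine-only and solvent-only controls.
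5. We will divide the MIC without reserpine by the MIC with it. A reproducible ratio of at least four will support efflux.
6. We will read each ratio against the sequence. Isolates lacking a target mutation may become nearly susceptible, since even 5 µg/mL can lower an MIC several hundredfold. Those mutated at position 2058 (*E. coli* numbering) may move only two- to fourfold and stay highly resistant. A target mutant that does not move will serve as a check against nonspecific inhibition.

The starting dose rests on limited evidence from one laboratory lineage, which is why we check our own isolates. A shift will not identify a pump, and its absence will not exclude efflux, because blockade may be incomplete.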